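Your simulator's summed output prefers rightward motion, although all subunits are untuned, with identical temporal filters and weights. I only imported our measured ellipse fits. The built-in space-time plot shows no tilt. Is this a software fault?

Probably not. Differences in subunit size or orientation can produce a direction preference on their own. The likeliest explanation is that your ellipses add up to a lopsided spatial profile, and the preference is being measured from the peak response. With identical temporal filters, the linear receptive field is one spatial profile multiplied by one time course, so the plot should show no tilt. But a bar moving one way meets an abrupt rise in sensitivity, while the opposite bar meets a gradual one. A temporal filter, particularly a transient one, turns those into different peak heights. Equal weights don't prevent this, because the ellipses differ in size and overlap.

Plot ellipse size and angle against horizontal position. For a rightward preference, expect fields that enlarge towards the right, or long axes that turn from vertical to horizontal. Equalize size, then orientation, and see how much preference each removes.

To check the software, compare the full leftward and rightward traces. With linear summation, their peaks can differ, but their signed integrals and summed squared responses should match after baseline subtraction, provided you include the whole response. Opposite drifting gratings should also give equal steady-state modulation amplitudes. Then mirror the ellipses about the stimulus centre, including their orientations, which should reverse the preference exactly.

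If the integrals differ, look next at clipping. Imported coordinates may place some subunits near the edge of the stimulus or outside the analysis window. Check the units, origin and whether widths mean standard deviations or diameters. Start the bar at least three standard deviations beyond every subunit, and keep recording until the filter has decayed. Also check for an output threshold or gain control, since either can turn a difference in waveform into a difference in total response. Switch these and any subunit rectification off for the linear tests.

If the integrals still differ, try one centred circular subunit, then a symmetric row, and halve the time step. A preference in those symmetric cases would point to a stimulus or software fault, and that minimal configuration is the one to report.

Otherwise, carry on, and report both peak and integral across several speeds. Resampling the ellipses within their fitting uncertainty will tell you whether the peak bias is a dependable prediction.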